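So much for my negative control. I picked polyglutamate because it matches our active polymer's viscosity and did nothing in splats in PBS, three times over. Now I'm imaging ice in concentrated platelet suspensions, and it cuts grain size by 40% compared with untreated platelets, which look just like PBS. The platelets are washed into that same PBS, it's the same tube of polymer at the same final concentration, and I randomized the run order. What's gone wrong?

Probably nothing has gone wrong. A polymer that is inactive in buffer can still inhibit recrystallization when cells are present, as hyaluronate can with red cells. Your controls suggest a similar joint effect, which PBS splats couldn't reveal. Negatively charged platelets might push the negatively charged polymer toward the ice, but that is only a hypothesis, so I'd also consider three other explanations:

- The polymer may cluster platelets as freezing concentrates them, obstructing the channels between grains. Look for clumps at the boundaries.
- It may promote platelet activation or lysis, releasing material that slows ice growth. Activity should then remain in the supernatant.
- Your analysis may be reading platelet clumps as small grains or extra boundaries. Trace a few images blind, using crossed polarizers if available.

Do the tracing first, since it costs no sample. Then run PBS, polymer, platelets and the mixture alongside supernatants from treated platelets, spun before and after a freeze and thaw. Match platelet counts between groups, and check whether the effect fades at lower counts. Include untreated platelet lysate plus polymer, in case those act together. Activity only with platelets present favors a physical role for the cells, especially if fixed platelets work too. Image at the start of the hold and at 30 minutes to separate smaller starting grains from slower growth, and repeat with three donors.

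Polyglutamate remains a valid negative in PBS. For platelets, use untreated cells as the baseline and screen viscosity-matched dextran or Ficoll. Both are uncharged, but test them with platelets before trusting either as a negative. Test your active polymer the same way, since part of its effect could share this mechanism.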